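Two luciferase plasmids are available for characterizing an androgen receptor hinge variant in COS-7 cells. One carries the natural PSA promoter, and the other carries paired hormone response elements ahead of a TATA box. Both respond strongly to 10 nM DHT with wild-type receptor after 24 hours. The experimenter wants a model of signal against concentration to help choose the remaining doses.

Start with binding. At free hormone concentration c, occupancy is c / (Kd + c). With a subnanomolar Kd, a signal proportional to occupancy would retain over half its 10 nM value at 1 nM.

Luciferase, however, also depends on occupied receptors engaging a particular promoter. That step can shift and steepen the curve, possibly through weak or cooperating sites, although the mechanism is unproven. We therefore replace Kd with an empirical EC50 and introduce a slope n:

fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n).

For n = 1, raising c tenfold multiplies (fold − 1) by 10 × (EC50 + c) / (EC50 + 10c), which is always below ten. Yet PSA in COS-7 cells can go from barely induced at 1 nM to around twentyfold at 10 nM. That requires n above one and a midpoint well above Kd. The paired-element reporter is typically already strongly induced at 1 nM.

Consequently, fit each plasmid separately, using vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, and favor paired elements for low doses. Laboratories disagree on this behavior, so verify it with wild type before adding the variant.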